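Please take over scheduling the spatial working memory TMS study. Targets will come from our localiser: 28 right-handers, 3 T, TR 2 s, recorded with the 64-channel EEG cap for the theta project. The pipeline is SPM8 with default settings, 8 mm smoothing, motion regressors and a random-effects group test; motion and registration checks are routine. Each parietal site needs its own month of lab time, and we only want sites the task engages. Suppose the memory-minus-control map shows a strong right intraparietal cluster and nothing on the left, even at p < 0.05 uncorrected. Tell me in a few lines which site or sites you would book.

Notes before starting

The right intraparietal site is easy. A strong random-effects cluster in 28 people, where spatial working memory ought to produce one, earns its month. My real decision is whether the blank on the left means the task leaves that side alone.

Right dominance is plausible for spatial material in right-handers, but it usually means weaker left activation, and here there is nothing even at p < 0.05 uncorrected. Low power or variable anatomy seems a poor explanation with this sample and 8 mm smoothing. The control task might engage the left side equally, through button presses for instance, although memory demand would normally leave some difference. Such complete silence makes me wonder whether those voxels were tested.

These scans were acquired through a 64-channel EEG cap. Electrodes and bundled leads can reduce image intensity in the cortex beneath them, and not necessarily symmetrically. By default, SPM8 drops voxels below 80 percent of its global mean intensity from each person's analysis, and the group test keeps only voxels present in everybody. A dim patch over left parietal cortex in just one of the 28 could therefore remove that region from the group map. It would look inactive at every threshold, and motion and registration checks could pass without revealing it.

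I do not know that this happened, and cap effects are often too superficial to reach the sulcus. But opening the group mask.img takes minutes, while wrongly dropping the site would leave a hole in the study.

My reply will be that I am confidently booking the right site for one month now, and holding the left decision until I have overlaid that mask on the left intraparietal sulcus. If the region is inside it, I accept the null and book only the right. If it is missing, I will rerun the models with a lower masking threshold and an explicit brain mask, and book a second month only if left activation appears.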